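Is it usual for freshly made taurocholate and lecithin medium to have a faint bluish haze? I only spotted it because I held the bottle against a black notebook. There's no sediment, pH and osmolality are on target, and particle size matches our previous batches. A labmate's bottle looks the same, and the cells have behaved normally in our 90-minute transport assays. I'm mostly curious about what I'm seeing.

Yes, that's normal. Taurocholate and lecithin assemble into mixed micelles and, depending on their ratio and dilution, small vesicles tens of nanometres across. Particles that small scatter blue light more strongly than red, giving the faint opalescence known as the Tyndall effect. The black notebook made it visible by removing the background light that usually swamps it.

With your particle size unchanged and the cells behaving, you can keep using it as usual. For a better look, shine a phone torch through the side of the bottle in a dim room, next to a bottle of water. You should see the light's path glowing in the medium and hardly at all in the water.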